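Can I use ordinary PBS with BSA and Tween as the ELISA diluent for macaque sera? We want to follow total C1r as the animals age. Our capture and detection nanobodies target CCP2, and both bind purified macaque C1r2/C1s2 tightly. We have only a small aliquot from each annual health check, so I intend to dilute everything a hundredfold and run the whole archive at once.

Include 5 mM EDTA in that diluent, add no calcium, and prepare your standards in it too. Circulating C1r is mostly assembled into C1, where CCP2 epitopes are probably covered. Nanobodies that grip the purified tetramer can therefore miss it in serum, even after hundredfold dilution in plain PBS. Chelating the calcium releases C1r from its partners. Support for this is narrow and may not extend to your macaque pair, so before thawing the archive, test spare serum and purified C1r in both diluents. If only the serum signal rises, keep the EDTA.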